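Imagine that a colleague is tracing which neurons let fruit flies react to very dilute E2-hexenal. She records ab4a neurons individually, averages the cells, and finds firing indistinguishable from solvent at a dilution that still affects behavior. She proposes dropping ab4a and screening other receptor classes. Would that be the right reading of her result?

Dozens of ab4a axons converge on one glomerulus, where terminal calcium imaging can reveal responses that averaged electrode recordings miss, probably through pooling. Her null therefore sets only an upper bound, which she should report with a confidence interval. Evidence for the imaging advantage is narrow, so she should test her own dilution. She can image GCaMP6f in the terminals, looking for a signal that exceeds solvent and grows with concentration, or record the postsynaptic neurons. Until then, she should keep ab4a among the candidates.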